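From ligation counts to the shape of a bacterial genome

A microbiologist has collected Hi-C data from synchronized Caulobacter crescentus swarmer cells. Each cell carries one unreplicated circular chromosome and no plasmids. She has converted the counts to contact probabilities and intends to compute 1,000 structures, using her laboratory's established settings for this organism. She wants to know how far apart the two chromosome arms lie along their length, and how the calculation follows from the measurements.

Fit the intrachromosomal contacts with the established settings. The following derivation shows why no additional cutoff adjustment is called for.

1. Each ligation records proximity in one cell. Let c(i,j,s) equal 1 when segments i and j touch in cell s, and 0 otherwise. The pooled experiment estimates p(i,j), the mean of c over cells.

2. A population of S structures should reproduce that mean. Each contact must therefore appear in about S × p(i,j) structures.

3. A cutoff t removes pairs with p(i,j) < t. For segment i, the expected number of interchromosomal contacts lost per structure is L(i) = Σ p(i,j), summed over all below-cutoff partners j on other chromosomes.

4. In a diploid mammalian nucleus, this sum has thousands of small terms, which together position the chromosome. That is why radial modeling of 1,000 genomes at 200 kb calls for an interchromosomal t near 0.002, or two structures per contact, and why 0.008 loses too much. The exact value has support only from idealized simulations and needs checking against independent position measurements.

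5. A swarmer cell contains just one chromosome. The sum has no terms, so L(i) = 0 for every segment and every t. Lowering an interchromosomal cutoff would recover nothing, and the mammalian value gives no reason to alter her intrachromosomal threshold.

6. The ordinary fit therefore applies. Add contacts in descending order of probability, alternately distributing them among structures and refining coordinates until each batch converges.

7. For each pair of loci a and b at equal genomic distances on either side of the origin, calculate d(s) = |x(a,s) − x(b,s)|, where x denotes position. The mean and spread of d over structures give the arm separation at that point.

She should finish with her usual checks, confirming that independent runs agree and comparing several predicted separations with fluorescently marked loci that were not used in fitting.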